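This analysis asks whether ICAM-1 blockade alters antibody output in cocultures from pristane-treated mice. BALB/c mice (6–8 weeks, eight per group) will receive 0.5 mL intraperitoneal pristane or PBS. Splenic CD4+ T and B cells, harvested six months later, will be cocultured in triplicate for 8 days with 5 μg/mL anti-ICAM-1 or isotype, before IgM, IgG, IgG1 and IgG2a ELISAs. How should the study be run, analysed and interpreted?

Run the study as designed, and read the effect of blockade as the difference between anti-ICAM-1 and isotype cultures from the same mouse. Lower antibody with blockade in the pristane group would mean that ICAM-1 contributes to output in those cocultures.

Split each donor's cells between the two treatments at identical cell numbers and T:B ratios, and process pristane and PBS donors together. Average the triplicates, giving eight independent pairs per group. For each ELISA, analyse log concentrations with a mixed model containing donor group, antibody treatment and their interaction, with mouse as a random effect. Report blockade-to-isotype ratios with 95% confidence intervals, taking total IgG as primary and adjusting the other three readouts for multiple testing.

Donors will be about eight months old at harvest, which raises the question of age-related lymphocyte activation. However, the blocked and isotype wells contain cells from the same animal, so age cannot create a difference between them. The PBS donors also age equally, so it cannot explain a difference between groups. No additional young cohort is needed.

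A larger proportional reduction in pristane cultures, supported by the interaction term, would indicate greater ICAM-1 dependence after pristane. Similar reductions would indicate a shared requirement. Reduced IgG with preserved IgM would point to a preferential effect on class-switched output, with IgG1 and IgG2a showing which subclass is affected. A ratio near one with a narrow interval would argue against a substantial effect at this dose.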